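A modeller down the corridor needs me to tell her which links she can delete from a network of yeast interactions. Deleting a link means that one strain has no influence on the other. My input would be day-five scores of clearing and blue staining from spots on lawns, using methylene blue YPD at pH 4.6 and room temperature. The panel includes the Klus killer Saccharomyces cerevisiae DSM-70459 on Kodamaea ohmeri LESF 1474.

Those scores would delete a real link. That pair shows no detectable killing, but later forms a white halo enriched in elongated cells, dependent on the satellite RNA encoding Klus. The other pairs could go either way, so I'll keep every plate at least until that halo appears and score rings separately. For each ring, I'll compare cell shape and survival with distant lawn and test a cured producer where possible. She keeps the ringed links, and blanks go to her as "no killing or halo by day N; cell shape not assessed."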